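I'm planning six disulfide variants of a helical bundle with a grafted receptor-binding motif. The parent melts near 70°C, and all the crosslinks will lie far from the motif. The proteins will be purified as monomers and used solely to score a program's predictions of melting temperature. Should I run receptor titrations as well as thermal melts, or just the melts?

Judging variants by stability alone often misleads, since a molecule can meet the requirement of folding and still miss the finer one of function. In bundles like yours, a remote scaffold disulfide can improve affinity over tenfold, more than one beside the motif, probably by bringing the helices into register. Someone choosing a binder would need to sample several locations and titrate everything.

But that error needs melting temperature to serve as a proxy for binding. For you it is the outcome itself. Your variants may well differ in affinity, and no such difference could change whether the program predicted their melting correctly. Just run the melts, with the parent in the same buffer.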